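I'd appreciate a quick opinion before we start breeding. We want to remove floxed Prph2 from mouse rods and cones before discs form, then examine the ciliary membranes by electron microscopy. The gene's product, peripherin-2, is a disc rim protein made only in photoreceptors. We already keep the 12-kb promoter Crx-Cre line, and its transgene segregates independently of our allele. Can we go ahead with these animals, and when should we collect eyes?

A conditional knockout's phenotype comes from cells that both lose the gene and need it. Your driver also recombines in pigment epithelium and parts of the brain. That matters for essential, widely expressed genes, where it can bring retinal whorls and systemic illness, and where the 219-kb BAC-Crx-Cre is the better choice. Peripherin-2 is made only in photoreceptors, so those other tissues lose nothing they use. Go ahead with the line you have.

Mate Cre-positive flox/+ animals to flox/flox animals. About one pup in four will be a knockout, and another one in four will be a Cre-negative flox/flox control. Analyze Cre-positive heterozygotes separately, because disc structure is sensitive to Prph2 dosage.

Stain sections to establish that the protein is gone. Fix eyes at postnatal day 9 to examine basal bodies, connecting cilia, and emerging discs. Add electroretinograms near day 15 and another collection near day 17, counting nuclear rows to distinguish faulty construction from cell loss. You can attribute the disc defects to loss of peripherin-2 in photoreceptors.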